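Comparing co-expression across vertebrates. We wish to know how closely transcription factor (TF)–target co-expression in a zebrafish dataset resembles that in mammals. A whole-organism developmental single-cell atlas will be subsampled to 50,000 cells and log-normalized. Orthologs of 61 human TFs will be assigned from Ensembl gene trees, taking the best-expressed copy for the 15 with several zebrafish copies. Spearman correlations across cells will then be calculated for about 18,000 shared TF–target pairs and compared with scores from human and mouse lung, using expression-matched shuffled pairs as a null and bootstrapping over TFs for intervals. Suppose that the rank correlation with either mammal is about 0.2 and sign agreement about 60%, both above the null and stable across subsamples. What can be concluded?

Let's follow one zebrafish cell. It is dividing and acquiring an identity, perhaps as muscle, neuron or blood, using whichever copy of a duplicated factor its lineage expresses. If that is the copy we discarded, we miss its contribution. But only 15 of 61 factors are affected, and the best-expressed copy will often retain much of the ancestral pattern. Even if all 15 gave pure noise, with pairs spread evenly, we would roughly be diluting 0.27 to 0.2. The resemblance would remain modest, and choosing by expression is unlikely to manufacture it. We can check by using only the 46 single-copy factors.

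Next our cell is dissociated and waits for capture. Over tens of minutes it may induce fos, jun and heat-shock genes, just as a dissociated lung cell does. Most identity transcripts persist, but that shared response could add agreement. To explain the whole result, a handful of stress factors would have to carry it, which is unlikely if the interval from bootstrapping over factors stays clear of the null. Dropping them would settle that.

Finally, we measure our cell alongside every other lineage and stage in the animal, whereas its mammalian counterpart sits among lung cells. Our correlations mostly record which genes share a cell type or stage. Blood, endothelial and proliferation programmes overlap between the datasets, while many neural and alveolar programmes do not. That difference could be large, so it limits us to describing these datasets, which is the question we posed.

We can conclude that this zebrafish atlas shows a weak but real resemblance to human and mouse lung co-expression, consistent with some shared vertebrate expression programmes. We should not read 0.2 or 60% as the fraction of regulation conserved, or attribute the shortfall to evolution, since species, tissue and stage all differ. Measuring divergence would require matched cell types and stages.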